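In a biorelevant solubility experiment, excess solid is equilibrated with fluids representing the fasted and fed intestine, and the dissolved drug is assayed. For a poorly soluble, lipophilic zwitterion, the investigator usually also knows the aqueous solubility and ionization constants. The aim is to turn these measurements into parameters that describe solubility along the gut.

Solid fixes the aqueous neutral and ionized concentrations, S0 and Si. Micelles take up each in proportion to bile salt molarity B, so

S = S0 + Si + (Kn·S0 + Ki·Si)B/55.6.

Two media determine the two partition coefficients, assuming their micelles behave alike. Yet oleic acid, absent from standard media, can halve fasted solubility and shift fed solubility either way with pH. Standard coefficients may thus overpredict fasted absorption.

Therefore solve twice, once for standard FaSSIF/FeSSIF and once for a matched pair containing oleic acid/cholesterol (0.53/0.027 mg/mL fasted, 6.5/0.72 mg/mL fed). Support is narrow, so let your measurements establish the direction.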